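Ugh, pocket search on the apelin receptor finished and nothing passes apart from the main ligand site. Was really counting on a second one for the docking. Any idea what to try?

I'd look at the rejected pockets first. Default cutoffs mostly come from soluble proteins and can miss real GPCR allosteric sites, so your second site may already be in the output. Try these in order, since the cheap checks come first.

1. If you used FTMap, drop the 16-cluster cutoff. Keep intrahelical or intracellular pockets in the top three of either FTMap or FTSite as candidates, summing adjacent hot spots in the same cavity before rejecting any. With any program, inspect the next five to ten sites regardless of score. Superpose receptors with bound modulators, such as CCR2 for the intracellular pocket, and C5aR1 and P2Y1 for lipid-facing sites. A weak hit in one of those positions deserves attention. Run the same controls through your search with their ligands removed, because if the CCR2 pocket is found but rejected, your filter is too strict. FTMap and FTSite don't model the membrane, so they can miss lipid-facing sites at any cutoff.

2. Repeat the search with the main site masked, or occupied if your program retains ligands. That large peptide pocket can soak up most of the probes in methods like FTMap. Check also that fusion proteins and signaling partners are gone, since the 5VBL crystal structure, for example, contains rubredoxin.

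3. Try other conformations, as the pocket may be closed in yours, and keep sites that pass in any. Compare the crystal structures with the Gi-bound cryo-EM structures, and add an inactive-state model from GPCRdb if you want inhibitors. Using a second method, such as fpocket or SiteMap, helps catch sites that one scoring scheme misses.

4. If static structures give nothing, run membrane simulations, ideally with small organic probes. Three to five runs of 200 to 500 ns are a reasonable start. Track cavities with MDpocket and keep those that reopen in independent runs.

Before docking, look for an enclosed site with room for a lead-sized molecule and a couple of polar contacts. Be wary of cavities beside missing loops, and of scores at lipid-facing sites, where ordinary docking tends to over-reward greasy compounds.

If nothing holds up, dock into the outer part of the peptide-binding cavity with a small-molecule agonist retained deeper down. Any remaining space could support bitopic ligands or possibly modulators, and is a better bet than forcing a poor second pocket.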